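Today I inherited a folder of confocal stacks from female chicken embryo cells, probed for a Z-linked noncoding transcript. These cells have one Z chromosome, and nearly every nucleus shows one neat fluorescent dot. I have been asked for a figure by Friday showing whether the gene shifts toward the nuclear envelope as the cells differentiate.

A quick plot could have me claiming that the gene relocates when only its RNA collects somewhere new. One copy and one dot need not share a location. I cannot tell whether this transcript strays, so I need both visible together.

At each stage I will preserve the RNA signal with tyramide, denature, probe the DNA in another colour, and measure their 3D separation. Unless they consistently coincide within our resolution, the dots cannot stand in for the gene. Friday's figure will say "RNA focus position", with gene position noted as undetermined.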